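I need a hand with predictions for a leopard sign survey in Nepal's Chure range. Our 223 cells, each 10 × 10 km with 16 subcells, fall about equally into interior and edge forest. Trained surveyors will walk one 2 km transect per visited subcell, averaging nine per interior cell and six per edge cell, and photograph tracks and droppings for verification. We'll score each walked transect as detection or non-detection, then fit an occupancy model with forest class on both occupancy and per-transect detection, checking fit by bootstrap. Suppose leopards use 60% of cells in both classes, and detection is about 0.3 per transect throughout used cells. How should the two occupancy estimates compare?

If your survey ended with a false difference between classes, I would first trace it to the unequal walking effort, which photograph verification cannot address. At 0.3 per transect, nine transects reveal a used cell about 96% of the time, and six do so about 88% of the time. Raw proportions would therefore be roughly 58% in the interior and 53% at the edge, or slightly less if effort varies among cells. But your model uses each cell's actual number of transects, so it corrects for that gap. Just enter unwalked subcells as missing, since zeros would claim searches that never happened. The lower edge effort then mainly costs a little precision.

The other place I would look is the use of different subcells as repeat surveys. If leopards used only a corner of some edge cells, or surveyors could reach only the poorer parts, those cells would have low detection and could be counted as unused. A bootstrap fit check can miss this. To lower the edge estimate by ten percentage points, however, about a sixth of used edge cells would need to be effectively undetectable. Your assumption of about 0.3 throughout used cells excludes that, and nothing in the design suggests it.

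You should expect both estimates to be near 0.60, with no systematic difference between interior and edge, and both detection estimates near 0.3. With about 111 cells per class, each occupancy estimate will have a standard error of roughly 0.05, slightly larger at the edge. The standard error of their difference will be roughly 0.07, so a gap of five to ten points in either direction would be ordinary sampling variation. Report the results as the proportion of cells used by leopards.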